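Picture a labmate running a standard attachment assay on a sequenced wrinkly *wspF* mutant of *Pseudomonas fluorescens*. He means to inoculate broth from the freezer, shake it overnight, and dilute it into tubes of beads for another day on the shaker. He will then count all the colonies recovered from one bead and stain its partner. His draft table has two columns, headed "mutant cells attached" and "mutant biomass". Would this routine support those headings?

Both headings claim more than he will measure. A wrinkly *wspF* culture can finish this routine with smooth colonies making up about a third of the count. The support is a bench observation on one clone, with purity at the start unknown, but he should score colony types as a matter of course. The beads won't ensure purity for him, since smooth genotypes dominate mixed *P. fluorescens* populations even under daily bead transfer.

The main repair is to sample both ends of the assay. He should sonicate triplicate overnights for 10 seconds at 30% amplitude and plate dilutions before starting the bead cultures. After 24 hours, he should vortex one bead for 2 minutes in phosphate-buffered saline, plate dilutions on half-strength T-soy agar, and count smooth and wrinkly colonies from each stage.

Those counts cannot apportion the stain, which binds cells and matrix throughout the population. He should rename that column "total attached biomass" and replace the other with separate wrinkly and total colony-forming units for both inoculum and harvest.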